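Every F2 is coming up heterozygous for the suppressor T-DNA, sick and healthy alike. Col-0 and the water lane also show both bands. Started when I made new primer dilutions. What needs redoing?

Redo the primer dilutions, then every genotyping PCR run since you made them. Both bands in the water lane means contamination, most likely old PCR product in the dilutions or the water used for them. None of those heterozygous calls can be trusted, but your plants and probably your DNA preps are fine.

Discard the working primers and that water. Wipe the bench and pipettes with fresh 10% bleach followed by water, then dilute again from the stocks with unopened water and filter tips. Use pipettes that never handle finished reactions or load gels.

Before rerunning the population, test just two water blanks, Col-0 and a known T-DNA carrier. You want empty blanks, only the wild type band in Col-0, and the insertion band in the carrier. If the blanks still amplify, try fresh polymerase mix and buffer. If that fails, the primer stocks are probably contaminated, so reorder them. If the blanks are clean but Col-0 still gives both bands, contamination has reached the DNA, and you should re-extract anything prepared or diluted with the suspect water.

Keep all the F2s labelled and growing until they're rescored, and freeze a leaf from any sick ones that may not last. Split the new primers into small aliquots, so that the next accident costs you only one tube.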